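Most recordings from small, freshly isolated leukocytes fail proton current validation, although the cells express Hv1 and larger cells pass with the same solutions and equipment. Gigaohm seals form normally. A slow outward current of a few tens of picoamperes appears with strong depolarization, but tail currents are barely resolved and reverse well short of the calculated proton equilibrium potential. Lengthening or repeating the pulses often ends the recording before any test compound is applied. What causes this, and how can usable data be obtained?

The likeliest cause is that the proton current is too small relative to leak and noise. A 2 GΩ seal passes 40 pA at +80 mV and pulls the apparent reversal toward zero, so requiring a good reversal rejects real currents. Proton depletion also shifts reversal positive, but suspect it only if the error grows with pulse length.

1. Enlarge the signal. Use pH 5.5 to 6.2 inside and 7.4 outside, with about 100 mM MES and HEPES respectively.
2. Reduce leak and noise. Aim for seals above 10 GΩ with fire-polished, coated pipettes and a shallow bath.
3. Spare the cell. Hold at −80 mV and try 2 s ramps from −60 to +150 mV every 10 to 15 s, which reach strongly activating voltages only briefly. Check that your cells tolerate them.
4. Subtract each sweep's leak, using a line fitted below threshold (−60 to −30 mV at internal pH 6.2, more negative at 5.5). Read pA/pF near +145 mV.
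5. Validate by reversible shrinkage and a higher threshold in acid bath. Apply the test compound once the baseline is stable, then finish with 100 µM zinc in chelator-free bath or 200 µM ClGBI.
6. Check reversal in larger cells, or in your best few after zinc subtraction. Prefer steps wherever tolerated, since slowed gating can resemble block on ramps.

If cells still die, try perforated patch with an ammonium gradient to control internal pH, or measure zinc-sensitive pH recovery in depolarized, acid-loaded cells. Report all exclusions, since keeping only large currents biases the sample.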